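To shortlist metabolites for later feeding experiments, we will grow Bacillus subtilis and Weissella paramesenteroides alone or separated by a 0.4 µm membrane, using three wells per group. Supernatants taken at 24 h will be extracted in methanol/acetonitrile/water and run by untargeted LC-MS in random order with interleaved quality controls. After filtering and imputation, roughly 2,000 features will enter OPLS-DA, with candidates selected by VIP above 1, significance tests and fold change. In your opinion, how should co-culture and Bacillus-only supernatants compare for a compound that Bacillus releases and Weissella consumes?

A 0.4 µm membrane keeps the cells apart while letting small metabolites diffuse, so Weissella acts as a sink for any Bacillus product it consumes. With three wells per group and roughly 2,000 features, OPLS-DA could separate groups on noise alone, and some shortlisted features will be chance hits. However, overfitting does not alter measured peak areas or the direction of a real depletion, and the feeding experiments will test the candidates.

The compound should therefore be lower in co-culture than in Bacillus-only supernatant, assuming similar Bacillus production. It should be high with Bacillus alone and near medium background with Weissella alone, with the size of the co-culture drop depending on how quickly uptake occurs.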